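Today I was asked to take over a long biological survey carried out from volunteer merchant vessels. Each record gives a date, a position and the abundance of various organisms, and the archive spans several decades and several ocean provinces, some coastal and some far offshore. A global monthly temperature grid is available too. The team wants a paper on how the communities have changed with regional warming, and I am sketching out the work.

Before touching the abundances, I need to fit one temperature model twice in each province, once where the ships sampled and once over the whole grid. That tells me whether these samples experienced the warming we want to write about.

Both datasets must come from the same product. The sampled version gets only the visited cells and months, binned and weighted as I intend to treat the organisms. The full version gets every cell and month. If ice or unvisited water fills much of a province, I will shrink the boundary and say so.

My model is temperature = month effect + a × centered latitude + b × year + error. I will put the two values of b side by side with their intervals. Monthly means get their own comparison, because ships can favor cold water and still capture the trend, or reproduce the seasons and miss it.

Why can't I trust the covariates? Warming amounts to only a hundredth or two of a degree a year, while water at one latitude can differ by several degrees across a basin. A slow sideways shift in traffic could outweigh the whole signal. In the North Atlantic Drift or sub-Arctic, I would expect a level or downward sampled slope. I am more hopeful about shelves, and elsewhere the bias might inflate warming. There is too little evidence to predict this for each province, so I will check them all.

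Wherever the slopes part company, I will break the sampled temperatures into fixed cell-month climatology and anomalies, then model each. Climatology cannot change over time, so a slope there must reflect sampling, while the anomalies estimate local warming. I will also chart longitude through time, even if the organisms show no east-west pattern, and refit using cells visited throughout. These checks may not isolate the cause.

Any unresolved mismatch limits my wording to change at the sampled locations, with no attribution to regional warming. The ships might simply have started meeting different communities.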